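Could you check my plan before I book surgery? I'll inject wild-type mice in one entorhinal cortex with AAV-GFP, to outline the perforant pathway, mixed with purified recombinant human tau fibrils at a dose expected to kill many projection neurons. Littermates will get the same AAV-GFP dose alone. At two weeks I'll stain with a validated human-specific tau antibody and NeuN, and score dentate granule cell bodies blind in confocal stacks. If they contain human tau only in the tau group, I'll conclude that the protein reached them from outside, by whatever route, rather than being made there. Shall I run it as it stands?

The claim is only that human tau in granule cells came from outside them, so I first ask whether they could make it. Wild-type mice have no human tau gene, the vector encodes GFP, and the inoculum is purified protein. Even if AAV reaches granule cells, it gives them no template for human tau. Trace expression plasmid from the protein preparation is not a credible source of detectable synthesis either. Fibrils might seed aggregation of mouse tau, but a validated human-specific antibody should not report that.

Next I consider the death of projection neurons. Dying axons could release fibrils, and inoculum could leak along the needle track or diffuse into the hippocampus. Those possibilities would undermine a claim of synaptic transfer, but each is still arrival from outside, which is all that is being concluded. Cell loss may also weaken the GFP outline, without affecting the inference.

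Could tau outside the cells be scored as inside? Perforant path terminals lie mainly in the molecular layer, away from the granule cell bodies, and blind scoring of confocal stacks with NeuN should separate most debris and glial uptake from neuronal signal. Injury could raise autofluorescence or let in mouse IgG in the tau group alone. That seems a small risk within granule cell bodies distant from the injection, and the routine omission of primary antibody on adjacent tau-group sections would reveal it.

Finally, little injected protein may remain detectable after two weeks. That would make a negative result uninformative about earlier uptake, but would not compromise a positive one.

I see nothing that defeats the design, and I am fairly confident in that. Yes, book the surgery and run it as it stands. Human tau within granule cells only in the tau group would support an external origin, with the route left open.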